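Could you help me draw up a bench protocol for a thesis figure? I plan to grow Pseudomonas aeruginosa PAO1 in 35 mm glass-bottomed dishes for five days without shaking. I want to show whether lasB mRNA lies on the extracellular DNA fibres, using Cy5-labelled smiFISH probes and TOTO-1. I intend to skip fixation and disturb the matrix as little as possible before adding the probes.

Make one important change, which is to partly digest the fibres with DNase I before probing. Intact fibres in mature static PAO1 biofilms give no lasB signal, so your careful handling would produce a handsome DNA network with nothing on it in the Cy5 channel.

1. Grow the dishes for five days as intended. You need neither fixation nor permeabilisation. Allow three dishes per culture, for the main sample, a sense-probe control and an undigested reference.
2. Cover the main sample and sense control with bovine pancreatic DNase I at 0.1 mg/mL. Incubate for 30 minutes at 37°C and rinse. The working range is 0.05–0.1 mg/mL, and its upper end gives around five times the undigested probe intensity. You will still see fibres, although they may be dimmer and more fragmented.
3. Make up fresh 40% formamide in 1× SSC and leave all three dishes in it for 15 minutes at 22°C.
4. Anneal your primary probes to the Cy5 FLAP oligonucleotides, then hybridise overnight at 37°C. Use antisense lasB probes on the main sample and reference, and sense-strand probes on the control.
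5. Wash away unbound probe and apply 2 µM TOTO-1 for 15 minutes.
6. Adjust contrast for the fibres, ignoring the bright dead cells, and hold the settings constant between dishes. Expect up to about half of the probe signal to overlap the extracellular DNA.

Inspect the sense dish before writing the legend. The enzyme probably frees hidden mRNA for probing, but it could instead expose single-stranded DNA, and a scrambled probe would miss binding to the lasB gene. Call the signal mRNA only if antisense labelling is clearly stronger than sense labelling.

Use the undigested dish for a panel showing native architecture, and build your lasB panel from the digested dish.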